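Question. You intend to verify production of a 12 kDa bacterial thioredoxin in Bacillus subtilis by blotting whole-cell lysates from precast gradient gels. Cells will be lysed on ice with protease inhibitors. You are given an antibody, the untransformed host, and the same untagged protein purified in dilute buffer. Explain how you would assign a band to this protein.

Model answer. Proteolysis during extraction is the familiar hazard with Bacillus, but the cold and the inhibitors address it. The unresolved issue is that a calibration made in a simple medium would be applied to a complicated one. When the medium influences the reading, such a calibration carries a consistent error that replication cannot remove.

The reading here is migration distance, and the complicated medium is lysate. On 12% gels, E. coli lysate causes the small protein CfaB to run higher than it does when purified. Whether thioredoxin does likewise on gradient gels has to be tested. If so, the true product could be misassigned as a modified form or an unrelated protein.

I would therefore judge position against purified thioredoxin mixed into host lysate, and include this from the outset. Host and test cultures would be grown identically and loaded at the same cell equivalents. The protein would go in before sample buffer, in an amount giving about the test signal. Four adjacent lanes would hold pure protein, spiked host, test lysate and host alone. Comparing the first two shows whether lysate shifts this protein. I would assign the band if it matches the spiked host and is missing from the host alone.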